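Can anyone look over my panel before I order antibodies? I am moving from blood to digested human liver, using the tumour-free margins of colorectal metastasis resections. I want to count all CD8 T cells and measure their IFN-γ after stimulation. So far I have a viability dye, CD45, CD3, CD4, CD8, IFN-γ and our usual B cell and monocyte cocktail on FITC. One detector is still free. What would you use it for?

Move CD14 out of the cocktail and onto that detector. Some real, single liver CD8 T cells bear CD14, probably taken from myeloid cells, and they are particularly strong IFN-γ producers. Expect roughly a tenth, occasionally nearly half, so dumping them cuts counts and responses unevenly across donors. Remove monocytes with scatter, tight singlet gates and CD3 instead. Then view CD14 within the CD8 gate against a fluorescence-minus-one control, reporting the total and both subsets. Labs find differing frequencies, so measure the fraction in your own freshly stained digests.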